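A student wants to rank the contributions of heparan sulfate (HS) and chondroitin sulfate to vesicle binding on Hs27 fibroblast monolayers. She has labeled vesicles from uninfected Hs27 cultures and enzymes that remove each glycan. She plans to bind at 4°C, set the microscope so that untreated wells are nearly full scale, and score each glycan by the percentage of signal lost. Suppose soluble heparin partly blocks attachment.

**1. Will percentage lost describe the contribution of HS?**

It presumes the wrong direction. These vesicle preparations bind heparin and are partly blocked by it, yet removing HS from either cells or vesicles increases cold binding about 2- to 2.5-fold. Her settings could clip that increase and distort the ranking. Labs differ in what they find, so she must check the direction herself.

**2. How should she measure it?**

She should digest cells with heparinases I and III at 1.2 and 0.6 milliunits/mL, respectively, for one hour at 37°C, and confirm removal by immunostaining. In paired repeats, chilled mock-treated and digested cells receive 5 × 10^10 vesicles/mL for one hour before washing and fixing. All arms share one gain that leaves the brightest unsaturated.

**3. Why would binding rise, and does the reason change her plan?**

HS might repel negatively charged surfaces or hide better sites, or the treatment might itself make surfaces stickier. All three possibilities call for the same assay. She should allow for a several-fold increase and compare the glycans by fold change over their mock controls, up or down.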